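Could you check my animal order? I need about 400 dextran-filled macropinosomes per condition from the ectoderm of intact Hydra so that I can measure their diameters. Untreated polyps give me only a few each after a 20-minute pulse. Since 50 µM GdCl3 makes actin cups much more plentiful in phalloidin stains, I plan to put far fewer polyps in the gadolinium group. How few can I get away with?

Order as many for gadolinium as for controls. Divide 400 by your control vesicles per polyp for the same imaged area, so five each would mean 80 polyps per group.

Cups are intermediates, and they can accumulate by stalling or aborting without making more vesicles. In intact Hydra, this dose markedly increases cups but gives no detectable increase in filled macropinosomes after a 20-minute pulse. The evidence is limited, so a modest change remains possible. Cut the number only if a parallel dextran pilot shows more vesicles retained after washing.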